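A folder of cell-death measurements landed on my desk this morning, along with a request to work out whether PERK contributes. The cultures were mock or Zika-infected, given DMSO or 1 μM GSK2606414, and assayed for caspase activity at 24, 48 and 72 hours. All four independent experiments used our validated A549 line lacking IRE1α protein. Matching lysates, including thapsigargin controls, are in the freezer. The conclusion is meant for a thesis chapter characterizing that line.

Data like these come from splitting one batch of cells among treatments and harvesting parallel wells on successive days, so every treated sample has its own vehicle partner. In ordinary A549 cells, the later pairs would worry me. The drug can partly reduce IRE1α phosphorylation at 48 and 72 hours of Zika infection, and I would need phosphorylated and total IRE1α at each harvest before crediting PERK.

This line has no IRE1α in either treatment group. A drug effect cannot come from lowering its phosphorylation, and there is no reason to run that time course or hunt for a dose that spares it. I'll do the standard inhibitor analysis.

1. I'll compare mock wells with and without drug to check that the compound isn't killing this line by itself.

2. I'll blot PERK and a loading control for each day, using the thapsigargin lanes to locate the slower band. That band should appear with infection and disappear with drug.

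3. I'll measure phosphorylated over total eIF2α as the downstream consequence. Some remaining signal is acceptable, since other kinases share this substrate.

4. I'll subtract assay background and normalize caspase activity to cell number. Then I'll calculate the drug-to-DMSO ratio within each experiment and day, for both mock and infected wells.

5. I'll compare log-transformed activities with paired tests across the four experiments, allow for testing three days, and report fold changes with confidence intervals.

6. Where PERK is blocked and caspase activity changes in infected wells beyond any change in mock wells, I'll write that the result supports a PERK contribution in this line. Where nothing changes, I'll write that inhibition had no detectable effect.

The chapter should carry the normal qualification that this is evidence from one inhibitor. Since its claim concerns only the IRE1α-deficient line, I can start with the samples already here.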